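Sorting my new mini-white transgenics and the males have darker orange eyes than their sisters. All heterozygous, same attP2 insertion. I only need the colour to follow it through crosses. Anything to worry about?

No, that's normal. Males often have darker eyes than females with the same mini-white insertion, even at an autosomal site such as attP2. The marker comes from the X-linked white gene and retains some of its dosage compensation, so males tend to make more pigment per copy.

In a white mutant background, just score coloured versus white. Colour deepens with age, so look carefully at newly eclosed females, which will be your palest carriers. If you ever use shade to pick homozygotes, compare flies of the same sex and age.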